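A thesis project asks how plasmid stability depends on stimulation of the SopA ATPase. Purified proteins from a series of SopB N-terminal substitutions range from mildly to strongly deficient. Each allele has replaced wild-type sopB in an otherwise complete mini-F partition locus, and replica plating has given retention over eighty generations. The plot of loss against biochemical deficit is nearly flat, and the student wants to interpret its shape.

If carriers lose the plasmid with probability L per generation and grow like other cells, their fraction after n generations is Fₙ = F₀(1 − L)ⁿ. Hence L = 1 − (Fₙ/F₀)^(1/n).

This rate reflects both the allele and the construct. Expression beside the centromere can hold L near wild type despite substantial defects, even from a constitutive promoter. A flat plot therefore calls for a second, more sensitive layout.

Place each whole operon on a compatible low-copy vector, and follow a sopC-only plasmid without killing genes, selecting only for the supply vector. The available range runs from wild-type loss to empty-vector loss, so first tune expression for full wild-type stabilization instead of matching native levels. Effects of severalfold or less can then become hundreds-fold. The cause is unsettled, since both location and protein dose change, and the evidence covers few alleles.

Confirm similar protein levels and copy numbers, with intact binding and self-association. Then plot L(mutant)/L(wild type) against wild-type activity divided by mutant activity for both layouts. The original shows natural tolerance, and the new one ranks alleles. Neither fixes a minimum activity in cells.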